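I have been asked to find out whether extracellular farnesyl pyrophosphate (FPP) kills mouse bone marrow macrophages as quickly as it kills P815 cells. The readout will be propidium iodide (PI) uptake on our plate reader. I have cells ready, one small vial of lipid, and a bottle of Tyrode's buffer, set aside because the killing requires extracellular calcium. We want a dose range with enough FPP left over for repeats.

My instinct is to dose in Tyrode's, but FPP can precipitate with calcium present, probably leaving less for the cells. A calcium-free stock would not prevent that in the well. The cells should therefore meet FPP first and calcium last.

I will wash twice in calcium-free PBS, plate 100,000 cells in 80 µL of 0.9% NaCl with 2.5 µg/mL PI, and record a baseline. Next comes 20 µL of 5× FPP in saline. After 10 minutes, I will mix in CaCl₂ to 2 mM and read every 30 seconds for an hour, dividing by baseline. Wells given only FPP or only calcium should stay flat.

P815 cells need about 9–12 µg/mL this way, against 30–60 µg/mL in Tyrode's. Macrophages may differ, so I will titrate through 6, 9, 12, 18 and 30 µg/mL.

Those buffers differ in other ingredients too, which leaves addition order a likely but unproven reason for the saving. My pilot will include both orders in saline and a microscope check for precipitate.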